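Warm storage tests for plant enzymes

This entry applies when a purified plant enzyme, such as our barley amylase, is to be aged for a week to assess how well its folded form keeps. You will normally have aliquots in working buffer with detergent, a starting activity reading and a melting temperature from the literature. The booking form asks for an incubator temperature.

Melting curves arise as heat shifts molecules from folded to unfolded, a balance that detergent can alter.

1. Check the literature value's buffer, because differences can be large. Scaffolded wild-type SARS-CoV-2 receptor-binding domain trimers melt around 49 °C without detergent but 37 °C in 0.75% CHAPS, and so need holding near 25 °C.
2. Scan your enzyme's tryptophan fluorescence from 20 to 95 °C with and without detergent, because the limited evidence shows shifts in both directions.
3. Incubate 10–12 °C below the working buffer's midpoint, and below the curve's onset, so that you age folded enzyme.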